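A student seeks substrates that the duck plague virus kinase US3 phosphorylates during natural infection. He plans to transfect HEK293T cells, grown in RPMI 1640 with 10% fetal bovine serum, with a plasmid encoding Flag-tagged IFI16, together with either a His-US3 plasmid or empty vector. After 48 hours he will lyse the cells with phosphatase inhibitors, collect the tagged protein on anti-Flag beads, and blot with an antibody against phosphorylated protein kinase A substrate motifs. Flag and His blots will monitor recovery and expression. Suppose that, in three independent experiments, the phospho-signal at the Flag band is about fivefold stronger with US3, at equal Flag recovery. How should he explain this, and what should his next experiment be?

In the transfected cell, IFI16 spends up to two days alongside abundant US3, a kinase whose preferred motifs resemble those of protein kinase A. Phosphatase inhibitors preserve its state at lysis, and the Flag beads remove most other phosphoproteins. A fivefold increase at equal recovery is therefore good evidence of US3-dependent phosphorylation, although US3 could be acting directly or through a host kinase.

The human cell background might seem the main limitation, but kinases generally keep their motif preferences across vertebrate cells, so that alone would only call for confirmation in duck cells. The larger problem is what US3 meets during natural infection. IFI16 belongs to the PYHIN family, which is found in mammals and absent from birds. Duck plague virus infects ducks, geese and swans, so its kinase never encounters IFI16 in its hosts. The plasmids have brought together two proteins that do not naturally meet. Expressing IFI16 in duck cells would repeat the artificial pairing, and there is no endogenous duck orthologue to immunoprecipitate.

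He should explain the result as US3 promoting phosphorylation of a mammalian protein with suitable motifs during co-expression. It supports the activity of his construct but does not identify a natural substrate, so mapping IFI16 sites would not advance his aim. His next experiment should look for endogenous substrates in infected duck cells, such as duck embryo fibroblasts, comparing wild-type virus with a US3-deficient or kinase-inactive control at matched infection levels. Phospho-motif enrichment and mass spectrometry, searched against duck and viral proteins, would give candidates worth validating.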